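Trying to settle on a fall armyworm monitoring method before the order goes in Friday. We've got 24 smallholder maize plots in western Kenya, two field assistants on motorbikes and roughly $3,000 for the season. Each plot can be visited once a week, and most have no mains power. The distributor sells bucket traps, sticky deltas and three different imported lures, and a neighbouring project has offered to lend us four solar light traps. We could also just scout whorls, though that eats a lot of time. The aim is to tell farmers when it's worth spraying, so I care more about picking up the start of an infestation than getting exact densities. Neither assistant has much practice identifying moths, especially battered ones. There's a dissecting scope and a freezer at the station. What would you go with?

I'd base spray advice on weekly whorl scouting, with one bucket trap per plot as an early warning. Moth catches predict damage poorly, while scouting needs no moth identification.

- Scout from emergence to tasselling, checking ten plants at each of five stops in a W. That takes about 20 minutes, and each assistant needs only two or three plots a day.
- Count plants with fresh windowpanes or frass in the newest leaves, opening a few to confirm live larvae. Common thresholds are about 20% of plants in early whorl and 40% in late whorl.
- Hang traps at planting, about 1.5 m high, and keep them above the crop. Include a killing strip and replace lures roughly monthly.
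- Freeze labelled catches and check them under the scope, since lures also attract lookalikes.

Order whichever lure has Kenyan field data showing low bycatch. Failing that, buy a month's supply of all three and compare them at four plots before reordering. Allow roughly $800 for trapping, leaving the rest for fuel and training.

I'd decline the light traps, whose mixed catches need expert sorting, and use deltas only if buckets are unavailable, as they clog with dust. If time gets tight, drop traps before scouting, and teach farmers to check young maize between visits.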